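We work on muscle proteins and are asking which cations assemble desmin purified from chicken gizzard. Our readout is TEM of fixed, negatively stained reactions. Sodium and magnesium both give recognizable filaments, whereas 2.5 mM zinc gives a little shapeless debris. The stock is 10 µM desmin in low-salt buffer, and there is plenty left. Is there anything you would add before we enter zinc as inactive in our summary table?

Sparse grids do not necessarily mean sparse assembly. With desmin's relative vimentin, zinc produces bundles big enough for a light microscope while grids show only scraps, possibly because blotting and washing remove them. Your magnesium result does not exclude this, since short filaments are readily seen on grids. Whether desmin bundles similarly needs a direct check.

Combine 5 µL of stock and 5 µL of 5 mM ZnCl₂ on the microscope slide itself. Leave it under a coverslip for 15 minutes at room temperature, protected from evaporation. Without rinsing, survey large areas by differential interference contrast. Try lower zinc concentrations too, and include salt-free protein and zinc in buffer alone, which will expose mineral precipitates. If fibres appear, repeat with one fifth of the desmin FITC-labelled and check that they fluoresce.

Also compare pellet and supernatant on a gel after 30 minutes at 100,000 × g. Enter zinc as inactive only if the slides lack fibres and the protein stays soluble. TEM remains suitable for your sodium and magnesium entries.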